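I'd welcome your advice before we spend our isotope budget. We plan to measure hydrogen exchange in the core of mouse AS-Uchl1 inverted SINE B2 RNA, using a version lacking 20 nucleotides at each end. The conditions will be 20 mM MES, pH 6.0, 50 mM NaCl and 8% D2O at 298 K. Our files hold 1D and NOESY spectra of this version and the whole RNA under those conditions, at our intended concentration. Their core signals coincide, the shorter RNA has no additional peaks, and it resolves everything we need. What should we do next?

Make the labelled sample with the ends you have chosen.

Trimming becomes a problem when a fragment pairs differently from the molecule it is supposed to represent. In this RNA without magnesium, that happens when 30 nucleotides are removed from each end, even though further 3′ trimming brings the native pairing back. A fragment's length alone therefore cannot tell you whether it is suitable.

Your files already answer that question. The imino proton signals report base pairs, the NOESY links neighbouring pairs, and both agree with the intact RNA under the conditions you will use. A core nearly 40 nucleotides shorter also folds natively, but you can already resolve every signal you need, so pursuing it would add work without helping this measurement.

Use the same template to transcribe with nitrogen-15-labelled nucleotides. Purify the RNA as usual, exchange it into your MES buffer, and bring it to the planned concentration. Then record the exchange series at 298 K.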